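A clock reporter's job is to tell us the time inside living tissue. One design joins luciferase to the clock protein PER2, and untreated brain slices tick much as usual. Add PER2's partner CRY1, however, and the cycle stretches less than in a line with native PER2. Possibly the fusion changes their interaction, though other line differences aren't excluded.

What travels beyond clocks is that a label can look innocent in the reference condition and still matter in the test. Now take a problem in data analysis.

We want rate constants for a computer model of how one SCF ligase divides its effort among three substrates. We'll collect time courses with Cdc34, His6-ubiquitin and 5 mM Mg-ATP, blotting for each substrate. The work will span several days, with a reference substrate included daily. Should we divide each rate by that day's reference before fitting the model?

Notice that the division trusts a labelled reagent to behave alike in reference and test. It cancels influences common to both, but an attachment may hamper just one pairing. Ubiquitin is our PER2, and the reference substrate is our reassuring untreated slice. If the tag slows one test substrate, its ratio stays too low, and the model gives it too small a share of the ligase's activity.

And His6 on ubiquitin can be just that selective, strongly inhibiting modification of one substrate while sparing another of the same ligase. We know neither the mechanism nor a typical size, so arithmetic can't repair it. Collect your rates with 75 µM untagged ubiquitin, using the initial ligase-dependent loss of unmodified substrate. Then normalise for daily drift if you wish, and remeasure any rate obtained with tagged ubiquitin before it enters the model.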